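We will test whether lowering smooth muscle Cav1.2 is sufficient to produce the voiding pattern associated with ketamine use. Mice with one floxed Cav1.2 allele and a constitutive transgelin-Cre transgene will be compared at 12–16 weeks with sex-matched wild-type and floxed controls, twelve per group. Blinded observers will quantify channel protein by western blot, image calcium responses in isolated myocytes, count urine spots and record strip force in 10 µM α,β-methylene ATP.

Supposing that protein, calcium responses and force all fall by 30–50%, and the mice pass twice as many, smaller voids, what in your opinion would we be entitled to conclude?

If the sufficiency claim proved wrong despite clean controls, the cause would probably be something that only the experimental mice carry. Neither control group has Cre, so recombinase toxicity or the transgene insertion could masquerade as channel loss. However, it would have to double voiding frequency by itself, alongside protein, calcium and force deficits that closely match the loss of one allele. That is possible, but considerably less likely than a gene dosage effect. Cre-only littermates would close the gap.

A second route is that transgelin-Cre acts from embryonic life, in vascular and other smooth muscle and transiently in the heart. A systemic change might increase urine production and hence spot counts. Polyuria, though, should give normal or larger voids, whereas these are smaller, and summed spot volume would provide a check. Developmental remodelling could contribute, but it would still be a consequence of lowering the channel. It limits claims about timing and site without undoing sufficiency.

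Finally, spots could mislead because weaker muscle may empty incompletely, producing frequent small voids from a bladder that stays partly full. This is quite plausible, and spot counts cannot distinguish it from reduced capacity or urgency. It would change the explanation of the pattern, although the pattern itself would stand. Residual volume and cystometry would separate these possibilities.

The results would therefore support the conclusion that a partial, lifelong reduction of smooth muscle Cav1.2 is sufficient to weaken detrusor contraction and produce frequent, small voids resembling those associated with ketamine, with no drug exposure. They would make Cav1.2 inhibition a credible mechanism for ketamine's effect. They would not show that ketamine actually acts this way, that channel inhibition is necessary, that an adult-onset or bladder-only reduction would suffice, or that the pain and urothelial injury of ketamine cystitis share this cause.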